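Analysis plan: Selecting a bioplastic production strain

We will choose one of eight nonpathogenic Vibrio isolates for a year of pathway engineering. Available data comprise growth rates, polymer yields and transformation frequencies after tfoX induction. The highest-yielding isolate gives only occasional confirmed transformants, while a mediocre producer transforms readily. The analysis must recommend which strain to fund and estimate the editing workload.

We will remeasure editability before scoring hosts, because insufficient QstR can restrict DNA uptake despite tfoX induction. Ahead of any nuclease deletion, each isolate will be tested with empty vector, tfoX and a tfoX-qstR operon, using equal donor amounts. Scores will use replicate log frequencies of resistant colonies per viable cell under the best condition. The top producer could improve 100-fold, but precedent is slim, so only measured gains will count. We expect little change in strong or wholly negative isolates. Workload estimates will additionally require measured co-transformation of an unselected edit.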